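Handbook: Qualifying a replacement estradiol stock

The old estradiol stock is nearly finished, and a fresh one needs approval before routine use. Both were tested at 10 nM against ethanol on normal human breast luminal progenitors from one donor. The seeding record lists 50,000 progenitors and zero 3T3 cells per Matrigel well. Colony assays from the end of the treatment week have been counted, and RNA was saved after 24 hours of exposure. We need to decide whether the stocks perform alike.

The natural first move is to compare each stock's fold change over ethanol. Go ahead with it.

1. Read the seeding record. Had irradiated fibroblasts been included, their own boost to progenitor frequency could have made active and weak stocks look similar. These gels had none, and progenitors seeded this heavily generally manage without them.
2. Calculate colonies per epithelial cell plated and divide each stock's value by the ethanol value. This puts both on one scale.
3. Confirm that the old stock worked. Roughly a doubling is plausible, but the evidence is sparse and labs disagree, so rely on your own reference wells.
4. Test the saved RNA for GREB1, PGR, ESR1 and H19 as a set, because no single marker is dependable everywhere. PGR normally goes up, but do not fail the run just because it and TFF1 stay level. Consider collecting RNA after seven treatment days in future runs.
5. Approve the replacement if both stocks exceed ethanol and agree within normal assay variation, since that indicates comparable activity at the working dose.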